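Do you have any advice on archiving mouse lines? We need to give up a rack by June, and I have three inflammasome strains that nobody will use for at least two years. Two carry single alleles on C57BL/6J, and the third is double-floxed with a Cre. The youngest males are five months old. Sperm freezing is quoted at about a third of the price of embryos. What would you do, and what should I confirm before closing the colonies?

I would freeze sperm from both single-allele lines, since recovery by IVF with purchased C57BL/6J females is routine. For the double-floxed Cre line, I would pay for embryos if you are likely to want that exact combination again. Sperm used on wild-type eggs gives heterozygotes at both floxed loci, and rebuilding the line can take six to nine months of extra breeding. Sperm is still reasonable if that delay is acceptable or you have too few donor females.

Book now. Five-month-old males are a good age, but embryos may require breeding young females and more than one collection. Use at least two males per sperm line, ideally proven breeders, and aim for 15 to 20 straws. For embryos, aim for about 200, adjusted for the fraction carrying Cre.

Before closing the colonies, confirm the following:

1. Every donor has been genotyped again from fresh tissue. In the Cre line, test for the deleted alleles too, because germline recombination is easily missed.

2. Each line has passed a test thaw. For sperm, ask for IVF and embryo development, since motility alone doesn't prove fertility. Live pups of the right genotype are the best evidence, so allow about two months for that.

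3. The stock is split between two tanks, preferably at different sites.

4. You know the storage and recovery fees, since IVF will use up some of the saving on sperm. Expect about three months to obtain breeding-age mice.

5. The records include allele names, background, breeding scheme, health status and genotyping protocols, with frozen tissue for positive controls.

Keep a couple of breeding pairs per line until the thaw results arrive. Also check JAX, MMRRC and EMMA before paying, as they may already hold your alleles or archive them at little cost.

Finally, freeze some feces, useful tissues and viable bone marrow. Recovered mice will have a different microbiota, which can shift inflammasome phenotypes, and the marrow will supply macrophages in the meantime.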